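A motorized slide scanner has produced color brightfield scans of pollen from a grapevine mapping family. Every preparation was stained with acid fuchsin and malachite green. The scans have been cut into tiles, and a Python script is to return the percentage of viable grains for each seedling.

The usual script applies one area floor, low enough for aborted grains, to both color channels. That floor can also admit the little stained blobs, probably extruded cytoplasm, that viable grains of some genotypes carry.

Suppose a scan contains V viable and A aborted grains. Red shows both, so R = V + A. Green shows cytoplasm, including blobs that red misses. With f counted blobs per viable grain, G = V(1 + f). Therefore:

100G/R = true percentage viability × (1 + f).

Scanning more tiles leaves this factor intact, and because f depends on genotype, it distorts comparisons between seedlings.

We need f to approach zero while A stays counted. Since aborted grains need only be detected in red, the floors can differ. Measure hand-identified objects at the scanner's resolution. Put the red floor beneath the smallest aborted grain and the green floor just beneath the family's smallest viable grain.

The algebra does not give f, so check overlays and manual counts for each seedling. Where blobs reach grain size, score manually.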